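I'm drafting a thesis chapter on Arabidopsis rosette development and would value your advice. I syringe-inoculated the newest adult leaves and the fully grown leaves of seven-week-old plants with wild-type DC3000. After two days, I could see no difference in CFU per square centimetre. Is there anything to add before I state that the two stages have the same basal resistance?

Repeat the infiltration with an existing coronatine-deficient mutant beside its parent, and base your conclusion chiefly on the mutant. Wild-type DC3000 can flatten real resistance differences, probably by using coronatine to suppress salicylic acid defenses after entry.

Deliver both at OD600 0.0002, verify matching initial counts, and plate at 48 hours. Calculate young minus mature mean log₁₀ CFU/cm² for each, and test the age × strain interaction. Extra growth in young leaves with only the mutant reveals resistance that the parent overcomes. Not every lab sees this, so pilot it first.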